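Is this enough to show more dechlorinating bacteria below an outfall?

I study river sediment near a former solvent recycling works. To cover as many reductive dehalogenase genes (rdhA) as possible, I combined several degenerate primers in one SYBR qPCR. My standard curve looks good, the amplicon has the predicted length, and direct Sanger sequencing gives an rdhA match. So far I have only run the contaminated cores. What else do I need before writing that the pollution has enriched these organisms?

You chiefly need to find out what you amplified. SYBR responds to any double-stranded DNA, including unrelated genes picked up by broad primers. Products of similar length migrate together, and a Sanger trace can mask numerous rare sequences. Your checks could therefore pass even if only a minority of distinct sequences were recognisable as rdhA.

1. Assay comparable uncontaminated sediment from the same river. This establishes background, which may include both natural rdhA and spurious product. Do not interpret counts close to it as enrichment.
2. Deep-sequence amplicons from high-count, low-count and background cores. Attach adapters to all the primers and mix them in the original ratios, so that the library reflects your assay.
3. Merge the read pairs, filter for quality and cluster at roughly 97% identity. Search a general nucleotide database, because an rdhA-only collection cannot name unrelated genes.
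4. Begin with a cutoff of 70% identity and coverage against known rdhA, and inspect what the hits are annotated as. Place candidates in a tree with verified references and a related outgroup.
5. Sort clusters into target, off-target and unresolved groups. The last may include undescribed rdhA. For each core, compute f = target reads / all quality-filtered reads, then recompute it with unresolved reads treated as target. Use reads because clusters differ in abundance.
6. Multiply apparent copies by each f and repeat the comparison with background. Cleanup and reamplification distort proportions, so this tests your conclusion without giving a validated correction. If f is low or the enrichment vanishes, design new primers from your confirmed sediment sequences and test again.

If sequencing is out of reach, report apparent copies and warn of possible inflation by non-specific products. Avoid calling them an upper bound, since extraction losses and missed variants lower the count. To argue that dechlorination is actually happening, also measure its breakdown products, though failing to find them does not rule it out.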